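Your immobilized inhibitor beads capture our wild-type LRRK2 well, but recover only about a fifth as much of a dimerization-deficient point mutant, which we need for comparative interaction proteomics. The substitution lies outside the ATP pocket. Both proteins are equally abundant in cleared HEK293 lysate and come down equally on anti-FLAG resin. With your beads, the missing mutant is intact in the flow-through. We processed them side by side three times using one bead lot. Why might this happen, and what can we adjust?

Most likely, the mutation shifts LRRK2 toward a kinase conformation that binds our inhibitor less well, which can happen from outside the pocket. Alternatively, monomers lose the avidity that holds dimers on the beads.

1. Compare binding of free inhibitor to both proteins, for example by probe competition. Weaker mutant binding indicates conformation, while equal binding suggests avidity.
2. If conformation is responsible, try beads carrying an inhibitor with a different binding mode, and desalt the lysate to remove competing ATP.
3. If avidity is responsible, use three times more beads, bind for three hours at 4 °C and keep washes brief.

For your proteomics, I would use anti-FLAG with an untagged control. It already recovers both equally, whereas inhibitor capture could select a mutant subpopulation and create false interaction differences.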